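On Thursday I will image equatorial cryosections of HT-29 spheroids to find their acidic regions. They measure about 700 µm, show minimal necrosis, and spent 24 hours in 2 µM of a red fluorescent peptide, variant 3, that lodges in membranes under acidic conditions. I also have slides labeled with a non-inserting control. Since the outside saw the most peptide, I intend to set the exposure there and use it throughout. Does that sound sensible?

Set the exposure on the core, or you risk saturating it. Over 24 hours, retention of inserted pHLIP apparently outweighs its limited penetration, making the center much brighter than the surface. Expect moderate adsorption in the outer 50 µm, a dip around 50-100 µm, and then a strong rise. Plot background-subtracted intensity for both peptides in 20 µm depth bins, and assign acidity where only the active one rises beyond the dip. Evidence across cell lines is lacking, so preview a whole section before locking your settings.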